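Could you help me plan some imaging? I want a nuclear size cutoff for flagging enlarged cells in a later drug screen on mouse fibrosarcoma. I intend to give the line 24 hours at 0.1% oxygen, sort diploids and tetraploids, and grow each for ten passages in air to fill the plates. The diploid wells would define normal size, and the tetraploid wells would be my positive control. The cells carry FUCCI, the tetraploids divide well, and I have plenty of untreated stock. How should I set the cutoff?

Define normal size with diploids that have never been hypoxic. Cells sorted as diploid after severe hypoxia can start with normal nuclei and, by passage ten, look much like their tetraploid siblings. A cutoff drawn from them would sit too high and pass many enlarged nuclei as normal.

1. Split your stock, expose one half, and keep the other in normal oxygen. Sort diploids and tetraploids from each, using FUCCI to distinguish tetraploid G1 from diploid G2/M. Rerun a sample of each to check purity.

2. Carry the four fractions and the parental line on one schedule. Measure nuclear areas just after sorting, at passages three and six, and at the passage you actually plate.

3. Convert every area to log2(area / M), where M is the median of the unexposed diploids at that passage. If you lose them, use unexposed parental cells. Doubled volume at constant shape means about 1.6 times the area, or roughly 0.67 on this scale.

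4. Pool the values to choose common bins, allowing for large nuclei in both exposed fractions. Set your cutoff at the reference's 95th percentile. Report each group's median ratio and proportion above the cutoff.

5. Confirm that the reference stays level over time. If the exposed fractions end up overlapping, consult their early measurements to see which changed. Overlap alone does not mean that the sort failed or the tetraploids reverted.

6. Verify ploidy by DNA cytometry or chromosome counts, and repeat with independent sorts. A few contaminating tetraploids taking over could produce the same picture.

If the screen needs exposed cells that are still diploid, plate them early and verify them then. Log exposure and passage for each plate, since similar nuclei need not mean similar drug responses.

The evidence for this delayed enlargement is thin, resting on nuclear areas in a single Ewing sarcoma line. Your time course will show whether your mouse line does it too.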